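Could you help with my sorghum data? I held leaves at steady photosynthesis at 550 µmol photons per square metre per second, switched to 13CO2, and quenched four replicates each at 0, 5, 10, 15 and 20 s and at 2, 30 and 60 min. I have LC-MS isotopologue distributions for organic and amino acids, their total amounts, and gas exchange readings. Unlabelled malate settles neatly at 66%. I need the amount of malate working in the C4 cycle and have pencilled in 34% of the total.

A curve like yours probably arises from three pools mixed during extraction. Photosynthetic malate labels in seconds, other malate labels over minutes, and stored malate hardly labels at all. By 30 min, both of the first two carry label, so your 34% is an upper bound, however neat the plateau.

Aspartate offers a way to separate them, because it comes from the same oxaloacetate and is nearly all active.

1. Confirm that unlabelled aspartate (m0) declines in a single phase, typically to below 10–20% by 2 min.
2. Plot malate m0 (%) on y against aspartate m0 (%) on x, keeping every leaf as its own point.
3. Fit y = a + bx to your twenty samples from 0–20 s, and inspect the residuals for curvature. Later samples would let slow labelling back in.
4. Report 100 − a as the active percentage, with its confidence interval. The intercept represents malate still unlabelled when aspartate is extrapolated to full labelling.
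5. Multiply total malate, T, by (100 − a)/100 to get your amount.
6. For corrected curves, subtract T × a/100 from the m0 amount, keep m1–m4 unchanged, and recalculate percentages.

Corrected m0 should near zero by 2 min, with singly labelled malate (m1) peaking around 75–90%. Later negative values are expected and do not describe photosynthesis. The summed 0–5 s slopes of malate and aspartate m1 amounts should at least equal net assimilation, although that tests only the labelling. Early agreement with aspartate is built in, so it proves nothing.

The estimate will run low if active malate turns over more slowly than aspartate, and high if much aspartate is inactive. These pool sizes lack independent confirmation, and labs report mixed results. Put both estimates side by side for your sorghum, since the gap could be slight or twofold or more.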